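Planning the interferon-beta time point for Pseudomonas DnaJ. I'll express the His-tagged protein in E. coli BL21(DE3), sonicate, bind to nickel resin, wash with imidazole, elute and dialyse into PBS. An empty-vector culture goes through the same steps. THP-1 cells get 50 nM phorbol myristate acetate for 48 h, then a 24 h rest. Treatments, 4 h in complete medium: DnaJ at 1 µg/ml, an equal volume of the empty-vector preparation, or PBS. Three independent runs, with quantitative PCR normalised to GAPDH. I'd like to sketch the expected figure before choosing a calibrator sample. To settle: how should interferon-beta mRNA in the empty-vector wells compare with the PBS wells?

The empty-vector preparation lacks overexpressed DnaJ, but it still comes from sonicated E. coli. Sonication releases abundant lipopolysaccharide, some of which stays with the nickel resin and bound host proteins and then elutes. An ordinary imidazole wash removes it incompletely, and its aggregates are too large to escape during dialysis.

The question is whether enough survives to matter. Differentiated THP-1 cells respond to roughly nanogram-per-millilitre concentrations, helped by the lipopolysaccharide-binding protein in serum, and TLR4 signals through TRIF and IRF3 to induce interferon-beta. As a rough estimate, an undepleted nickel eluate could deliver several to hundreds of nanograms per millilitre even after dilution into the wells. The response often peaks before 4 h, but it should still exceed the very low resting level.

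Equal volumes also need not contain equal endotoxin, because DnaJ may carry additional lipopolysaccharide through purification. A DnaJ signal above the empty-vector signal would therefore not establish activity of the protein itself.

The sketch should show the empty-vector wells clearly above PBS, plausibly by tenfold or more and possibly close to DnaJ, although the size needs measuring. PBS is the appropriate calibrator if its Ct is reliably quantifiable; otherwise, expression should be plotted relative to GAPDH alone. The empty-vector preparation should have its own bar. Before any induction is attributed to DnaJ, both preparations need endotoxin depletion and measurement, with a polymyxin B or protease-digestion control.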